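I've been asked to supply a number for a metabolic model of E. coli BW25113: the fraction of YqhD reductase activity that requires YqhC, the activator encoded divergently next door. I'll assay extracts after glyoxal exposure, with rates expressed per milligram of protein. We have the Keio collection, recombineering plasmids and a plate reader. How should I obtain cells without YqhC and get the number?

The obvious worry is that a stressed mutant will yield less material, but expressing rates per milligram covers that.

What holds my attention is that the thing I must remove touches the thing I must measure. When two functions sit on the same structure, an alteration aimed at one easily takes both, and the intended one is credited with the entire effect. I remember this from ATG2A, a protein that tethers membranes and transfers lipid between them. Mutations meant to stop transfer can apparently weaken tethering too, leaving the reason for their failure in cells unresolved.

My shared structure is a short stretch of chromosome. Proximity alone would only make me check, but the convenient strain, Keio JW5849, is known to have lost the start of yqhD along with yqhC. It would hand the model nearly complete dependence, whatever the truth.

I'll therefore map the library primers' homology arms against the current annotation, and design my own deletion to stay inside yqhC. Being unsure where the control elements end, I'll make two, one starting just after the start codon and one farther in, and sequence their junctions. If they agree, I'll report (parent − new knockout)/(parent − yqhD knockout), stating the assumption that other reductases contribute equally in all strains.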